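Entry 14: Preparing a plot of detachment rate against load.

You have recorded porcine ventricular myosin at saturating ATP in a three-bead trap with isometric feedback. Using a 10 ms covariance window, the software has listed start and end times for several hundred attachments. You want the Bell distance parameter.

Fitting this list directly can underestimate the distance parameter. Under feedback, momentary covariance rises can split one attachment into several, even with peak-to-peak detection.

Before filtering or measuring, join consecutive events wherever the gap is below 20 ms (twice the window) and motor-bead force never regains its unbound baseline. Require both, since timing alone would fuse real rebindings. Deleting short events merely leaves truncated ones, some with baselines taken under load. The gap limit has not been optimized, so vary it and see whether the fit holds.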